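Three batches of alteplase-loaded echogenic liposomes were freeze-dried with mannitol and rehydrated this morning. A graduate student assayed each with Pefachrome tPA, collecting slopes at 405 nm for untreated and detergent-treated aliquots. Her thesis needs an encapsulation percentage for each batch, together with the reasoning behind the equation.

Let x be exposed activity and y enclosed activity. If the peptide reaches both, untreated and lysed aliquots each give x + y, and their difference misleadingly suggests empty liposomes.

Solving requires another equation. Preincubate with excess PAI-1, which is too bulky to enter, and only y remains. Hence **encapsulation = 100 × inhibited rate/untreated rate**. This leftover activity is no inhibitor failure if it collapses when detergent precedes PAI-1.

Substrate access differs among laboratories, so test that premise. After correcting for detergent's effect on free alteplase, lysed and untreated rates should roughly agree.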